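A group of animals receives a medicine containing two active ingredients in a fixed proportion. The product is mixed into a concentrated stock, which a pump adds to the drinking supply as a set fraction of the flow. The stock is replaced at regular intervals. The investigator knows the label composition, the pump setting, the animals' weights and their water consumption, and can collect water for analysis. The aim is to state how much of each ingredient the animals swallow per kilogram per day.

Follow each ingredient from the tank to the mouth. For a trough target T and pump fraction f, the stock must contain S = T/f. A small pump fraction therefore demands a strong stock, which may exceed what the water can keep dissolved.

Let r be the recovery, meaning measured trough concentration divided by target. Ingredients A and B then arrive at C_A = r_A × T_A and C_B = r_B × T_B. Dividing gives:

C_B/C_A = labelled ratio × (r_B/r_A).

Inferring B from A assumes that the two recoveries are equal. Dilution affects both alike, but precipitation depends on the compound. Trimethoprim can arrive at roughly a twentieth of target beside a sulfonamide that is near target, even from fresh, uniform-looking stock containing organic diluent. Since C_A contains no information about r_B, each ingredient needs its own assay where the animals drink.

The remaining steps follow from what changes r. It depends on water, temperature and time, so test the stock under farm conditions for a whole renewal interval. Published solubility only flags risk, as even saturation does not set a minimum for delivery. Recovery also varies along the line and through the day, so assay the stock and several troughs before each renewal and around 1, 4, 8 and 12 hours after it. Two low early recoveries suggest filling pipes. One persistently low recovery indicates selective loss, which comparison with the stock helps locate.

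The amount swallowed is concentration times volume, so for each ingredient:

Daily dose (mg/kg) = Σ [C (mg/L) × interval intake (L/kg)].

Without a measured C, report "not determined", footnoting the nominal dose and the possibility of much lower delivery.

Retained drug may emerge later, so inspect daily for deposits, flush after treatment and keep sampling. Where r is poor, raise f and dilute the stock, or change formulation, then measure again. Evidence across systems is too sparse to supply a standard r. Finally, this equation describes ingestion, and crediting both drugs with an effect also requires checking plasma.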